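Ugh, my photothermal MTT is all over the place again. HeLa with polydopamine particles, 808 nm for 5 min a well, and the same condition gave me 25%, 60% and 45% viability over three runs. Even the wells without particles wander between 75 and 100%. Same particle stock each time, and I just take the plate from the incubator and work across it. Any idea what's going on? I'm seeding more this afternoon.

My best bet is that the plate cools as you work across it, so later wells start colder and reach a lower peak temperature. A few degrees changes killing enormously. Your controls could wander because the laser alone harms the warmest wells, or because the medium turns alkaline outside CO2.

- This afternoon, remix the cells often while seeding, fill the outer wells with PBS, and split the experiment across several plates.
- Irradiate on a 37 °C stage in medium with 20 mM HEPES, randomising the order. Warm cells may tolerate much less power, so first titrate without particles from a tenth of your setting, keeping viability above 90%.
- Include unirradiated wells and laser-only wells at the start and end, plus an incubator control plate.

To check, plot your old viabilities against irradiation order. If there's no trend, check laser power and beam centring, and sonicate the stock. Include particle-only blanks too, since polydopamine absorbs at 570 nm.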